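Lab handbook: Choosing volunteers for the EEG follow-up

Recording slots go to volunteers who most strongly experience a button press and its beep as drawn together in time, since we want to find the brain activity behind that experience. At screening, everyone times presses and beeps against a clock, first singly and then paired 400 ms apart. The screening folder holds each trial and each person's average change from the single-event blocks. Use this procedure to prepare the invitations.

1. Do not rank by average change. Reporting the wrong event on 5% of trials moves each mean inward by about 0.05 × 400 = 20 ms, so you could recruit for lapses.
2. Fit each person's untrimmed, press-relative reports as (1 − p) × requested-event density + p × other-event density, fixing both from baseline. This estimates their slip rate, p.
3. Compare AIC against a no-shift model and causal-inference models, which integrate events that seem related, because trial distributions can separate accounts that means cannot.
4. Prioritize people favoring causal inference by about 2.5 or more, since smaller differences are ties. The others may still bind, but have not shown it.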